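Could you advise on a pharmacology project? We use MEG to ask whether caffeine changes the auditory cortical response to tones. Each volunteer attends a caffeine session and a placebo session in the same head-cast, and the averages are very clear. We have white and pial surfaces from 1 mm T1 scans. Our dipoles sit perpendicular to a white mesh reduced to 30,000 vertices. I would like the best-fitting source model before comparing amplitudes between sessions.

These fields arise mainly from currents in pyramidal dendrites, aligned along columns that span the cortex. A column need not meet the white boundary squarely, so even a perfect normal can miss its direction. Restoring or locally averaging the normals moves them about 10°, and MEG needs roughly 15° to notice. Expect nothing from that.

I would use link vectors, which run across the cortical thickness and depart from your normals by about 25°.

1. Start with white and pial meshes whose vertices correspond. Decimate one by removing vertices, retain the same indices in the other, and copy the faces.
2. At each white position w, set the orientation to (p − w)/‖p − w‖, where p is its pial partner.
3. Rebuild the lead fields and invert each session under both models.
4. Subtract the old model's free energy from the new one's. Values above 3 favour links, and values below −3 favour normals.

Support for this is limited and comes from visual and motor responses, so run that check on your auditory data. Then use one orientation model for both caffeine and placebo.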